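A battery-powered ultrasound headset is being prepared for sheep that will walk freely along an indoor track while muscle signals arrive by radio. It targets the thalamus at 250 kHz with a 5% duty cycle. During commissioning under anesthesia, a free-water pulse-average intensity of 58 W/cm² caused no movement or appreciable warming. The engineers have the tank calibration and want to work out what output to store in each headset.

The usual choice is to store the commissioning value, but that value was accepted while anesthesia blunted the animals' ability to react. Awake, most sheep may shake their heads or lurch at it.

Follow the beam inward. It crosses the scalp first, and then the skull passes about 0.26 of its intensity:

In situ intensity = 58 × 0.26 ≈ 15 W/cm².

Temporal average = 15 × 0.05 = 0.75 W/cm².

Both numbers describe the brain, and neither describes skin exposure or what the animal notices. Scalp sensation is a plausible, unproven cause of reactions, which can occur even at this low average. The recorded signal therefore combines walking, neuromodulation and any disturbance, and the last can swamp suppression of a few percent.

Since tolerance cannot be calculated, it must be observed. Sonicate each awake sheep for about ten seconds, reducing and retesting until it stays calm. Plan loosely on 5 W/cm² in situ, or 5 / 0.26 ≈ 19 W/cm² in water. Store each animal's own value, then verify reversible contralateral suppression against equal-intensity off-target and no-ultrasound sessions.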